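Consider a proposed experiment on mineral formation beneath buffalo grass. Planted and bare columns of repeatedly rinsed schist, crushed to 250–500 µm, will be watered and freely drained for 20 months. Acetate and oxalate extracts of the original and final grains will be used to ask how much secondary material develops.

Taking final minus original yield would suggest a negative amount of mineral, because such schist is more extractable before leaching than after. Does weathering remove surfaces damaged in crushing? It plausibly contributes, though loss or coating of material already present could also explain the decline. Check by extracting triplicates and blanks at the outset, after several months and at completion. If yields decrease, begin by trying replicated, equally leached bare columns as the reference. Report only the grass's relative effect on the acetate-extractable and oxalate-extractable pools.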